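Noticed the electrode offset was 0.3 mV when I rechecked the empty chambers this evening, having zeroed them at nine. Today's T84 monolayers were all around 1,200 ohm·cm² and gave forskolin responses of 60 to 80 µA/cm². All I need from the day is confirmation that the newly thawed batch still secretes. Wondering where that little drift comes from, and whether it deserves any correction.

No correction is needed, and the new batch clearly secretes. Across 1,200 ohm·cm², an offset of 0.3 mV produces just 0.25 µA/cm², less than half a percent of today's responses. Since I measure the forskolin response against the baseline a few minutes earlier, nearly all of that cancels anyway.

A few tenths of a millivolt over a working day is ordinary electrode drift. The two silver/silver chloride electrodes never age identically, and small changes in temperature and in the salt concentration at the bridge tips shift their potentials a little.

I can note the offset, record the batch as responding at 60 to 80 µA/cm², and carry on zeroing in warm buffer before each session. Fresh bridges or rechlorided electrodes would only be worth the trouble if the offset began reaching a couple of millivolts or wouldn't hold steady after zeroing.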